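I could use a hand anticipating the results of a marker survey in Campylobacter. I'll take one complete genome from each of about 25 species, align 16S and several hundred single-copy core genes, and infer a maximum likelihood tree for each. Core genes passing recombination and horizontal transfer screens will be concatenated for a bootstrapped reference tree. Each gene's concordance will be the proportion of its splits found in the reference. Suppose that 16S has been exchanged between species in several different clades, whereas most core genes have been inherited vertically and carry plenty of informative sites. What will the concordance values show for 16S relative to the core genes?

Split concordance measures how closely a gene's branching matches the reference, which here has about 22 internal splits and reflects vertical descent. Each 16S exchange pulls the recipient toward its donor, disrupting the splits between them. Scoring matches as yes or no does penalize weakly supported errors as heavily as real conflicts, but your core genes are informative enough to lose few splits by chance, and the 16S conflicts are real, so weighting by support would be unlikely to reverse the ranking.

Expect 16S to score well below the core-gene median, in the lower tail of the distribution, with mismatches concentrated in the clades involved in exchange.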